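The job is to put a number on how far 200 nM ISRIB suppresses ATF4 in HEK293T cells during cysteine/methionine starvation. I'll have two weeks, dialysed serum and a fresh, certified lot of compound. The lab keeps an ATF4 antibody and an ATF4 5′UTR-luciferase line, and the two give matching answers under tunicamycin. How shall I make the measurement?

Amino acids carried in with serum would be the usual worry, but ours is dialysed.

The tempting move is to treat two assays as interchangeable because they coincide somewhere else, and pick the quicker. Yet a convenient substitute has its own bottlenecks and omits some of the original's, and a different perturbation may expose either.

Luciferase would be my substitute. Starvation induces it poorly and may hamper its synthesis, and it can't reflect ATF4's transcription or breakdown. Which of these matters is unresolved, but I'd risk reporting nearly 100% inhibition for cells that still have elevated ATF4.

Since ISRIB can wipe out the starvation response of the reporter while only trimming that of the protein, my number must come from the blot. I'll set up unstressed, starved and tunicamycin groups, each with vehicle or ISRIB, and take both readouts at five hours so that timing can't explain a gap. After checking raw fold induction, I'll calculate (stressed − stressed with ISRIB)/(stressed − unstressed) for each, flagging any denominator near the replicate noise. A blocked tunicamycin response should confirm that the drug works. I'll hand in the blot value as ATF4 inhibition, with the reporter value listed separately.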